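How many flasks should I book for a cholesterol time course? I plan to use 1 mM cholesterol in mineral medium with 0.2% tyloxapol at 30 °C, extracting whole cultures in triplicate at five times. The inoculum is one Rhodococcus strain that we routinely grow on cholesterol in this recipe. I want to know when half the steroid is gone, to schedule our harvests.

Best answer: Using one formulation throughout can matter, because it penalizes candidates whose needs differ from what it provides. In steroid screens, one strain–steroid pair may require tyloxapol and another methyl-β-cyclodextrin, regardless of solubility. That is why negatives need testing with each carrier and with none.

But this bias needs unlike candidates, and you have just one pair, already growing in the medium whose timing you want to know. Extra carrier conditions would add nothing.

Book thirty flasks: three cultures and three uninoculated controls at each time. Calculate the fraction removed as 1 − (steroid in culture ÷ steroid in control), and schedule harvests where that curve crosses one half.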